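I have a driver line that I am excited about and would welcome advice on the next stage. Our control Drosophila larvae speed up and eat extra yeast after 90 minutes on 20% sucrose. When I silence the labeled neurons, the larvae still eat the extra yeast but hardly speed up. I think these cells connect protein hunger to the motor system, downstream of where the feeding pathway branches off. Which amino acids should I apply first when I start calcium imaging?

Your speed data come from larvae sitting in 0.58 M sugar, which draws out water while supplying no protein. Such larvae drink around twice the normal amount, and plain water restores their crawling. Their yeast appetite therefore does not establish why they accelerate, and cells involved in thirst could give exactly your phenotype.

Settle this before choosing amino acids. For each genotype, compare fed larvae, larvae left on sucrose and larvae switched to water for 15 minutes. Rinse all of them briefly and equally. Measure speed, drinking and yeast intake, and ask separately whether water reverses each. If it removes the speed increase in controls, the response your neurons support is probably tied to water balance.

Also starve both genotypes on wet paper for 90 minutes. That raises speed without thirst, so a defect there would suggest a role in hunger or in acceleration generally.

If silencing affects only the water-reversible response, begin imaging with osmolarity changes. Include glucose, since it rises in the hemolymph too, and match osmolarity in any amino acid tests. Behavior alone cannot establish what these cells sense.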